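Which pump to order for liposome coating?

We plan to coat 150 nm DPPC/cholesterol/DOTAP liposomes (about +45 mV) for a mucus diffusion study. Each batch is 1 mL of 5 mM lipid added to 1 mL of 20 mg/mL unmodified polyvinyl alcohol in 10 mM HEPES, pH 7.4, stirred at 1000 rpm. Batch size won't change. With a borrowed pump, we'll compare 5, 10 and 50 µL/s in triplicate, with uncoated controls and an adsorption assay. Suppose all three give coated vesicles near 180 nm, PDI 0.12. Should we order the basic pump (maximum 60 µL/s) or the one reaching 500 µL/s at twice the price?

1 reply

The extra money only helps if something useful happens above 60 µL/s, so start with the times involved. Your three rates deliver the millilitre in 200, 100 and 20 seconds, while 500 µL/s would take two. A 1 to 2 mL volume stirred at 1000 rpm mixes in roughly a second. All your tested rates therefore let the liposomes disperse as they arrive, whereas the fastest pump setting would begin to compete with mixing.

Speed could matter if the vesicles had to pass quickly through an unstable, half-coated state. That happens when a polyanion takes cationic liposomes through charge neutrality. Unmodified PVA is essentially uncharged, though, so the DOTAP charge remains, and 10 mM HEPES screens it only weakly. The measured zeta potential may fall as the coat pushes the slipping plane outward, but there is no charge reversal to hurry through.

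Running short of polymer late in the addition is another possibility. Five micromoles of lipid gives around 0.7 square metres of outer surface. At a generous 2 mg per square metre, that takes about 1.4 mg of your 20 mg of PVA. The last vesicles still meet a large excess, leaving little reason for bridging or uneven coverage at any rate.

Could the matching sizes conceal a failure to coat? PVA can adsorb weakly to lipids, and free polymer raises viscosity enough to inflate a DLS diameter. Your adsorption assay and uncoated controls address whether a coat is present, however, and any viscosity error would be shared by all three rates. A PDI of 0.12 throughout also argues against appreciable aggregation that faster addition might cure.

Order the basic pump. With identical results across a tenfold range and a fixed batch size, I am very sure it covers what you need. Running at 10 µL/s puts you comfortably inside the tested range, and if you prefer 50, paying double would save you just 18 seconds a batch.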